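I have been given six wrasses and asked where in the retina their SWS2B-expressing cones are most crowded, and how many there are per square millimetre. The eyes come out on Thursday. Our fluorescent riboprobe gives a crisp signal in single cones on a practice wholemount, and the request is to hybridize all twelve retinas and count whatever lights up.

I'll hybridize only one eye per fish. The processing appears to strip off photoreceptors, so even crisp labelling can give low densities and a misplaced peak. That eye will tell me, through fluorescence and brightfield views of every region, whether SWS2B occupies all single cones and nothing else. If so, I can recognize these cells by shape, and my map will come from counting single cones in the other retina, fixed but unhybridized. There is no established correction factor, so I'll compare the eyes regionally to learn our own shortfall.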